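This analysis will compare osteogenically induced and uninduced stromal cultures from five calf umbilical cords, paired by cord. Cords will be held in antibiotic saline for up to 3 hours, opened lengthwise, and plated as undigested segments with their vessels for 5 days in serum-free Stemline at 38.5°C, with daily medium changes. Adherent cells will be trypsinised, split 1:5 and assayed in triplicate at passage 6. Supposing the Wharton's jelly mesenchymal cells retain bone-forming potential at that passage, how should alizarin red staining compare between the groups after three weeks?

I need to work out which cells will be in the wells by passage 6. Because the segments retain their vessels, clotted blood could release blood-forming stem cells into the first dishes. To change the answer, these would have to persist as a large fraction of the culture or suppress mineralisation. But they are mostly nonadherent, so daily medium changes remove them, and any adherent macrophages divide poorly and resist trypsin. Six 1:5 splits dilute a nondividing passenger roughly 15,000-fold. I can't see them mattering.

The vessels could also contribute endothelial, smooth muscle and perivascular cells. Endothelial cells generally compete poorly without their own growth supplements. Vessel-wall stromal cells may well persist, so I would describe the cultures as cord stromal cells rather than pure Wharton's jelly cells. They too can mineralise, however, and are unlikely to erase the contrast between induced and uninduced wells. Nothing in the handling makes me expect the jelly cells to be lost, since a short saline hold is well tolerated and 38.5°C is normal for cattle.

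Then I consider the stain. Alizarin red detects calcium deposits, and phosphate-rich induction medium can produce some precipitation without differentiation, particularly on dying cells. That would usually look diffuse, whereas healthy, competent cells should build deposits within their matrix. A cell-free well of induction medium and a bone marker would support that interpretation, but given that the cells retain their potential, this doesn't change the predicted direction.

After three weeks, I expect clearly stronger alizarin red staining in the induced cultures, with orange-red patches or nodules, and little or none in their uninduced partners. The intensity will probably vary among cords, and may be modest in some, but the paired differences should consistently favour induction.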